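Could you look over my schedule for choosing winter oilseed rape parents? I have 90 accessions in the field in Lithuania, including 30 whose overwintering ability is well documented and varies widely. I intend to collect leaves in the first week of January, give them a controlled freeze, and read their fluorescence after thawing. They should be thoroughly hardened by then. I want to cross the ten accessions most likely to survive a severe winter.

Add a late-winter collection, and let your 30 documented accessions decide which date to trust. Being hardened does not guarantee that a plant's leaves will reveal its survival prospects. For wheat and triticale in central European fields, this assay usually predicts poorly in December and January, and moderately to strongly in February. Your crop and climate differ, so the timing needs its own check.

Take ten sound leaves from each documented accession in early January and again in late February. Both times, bag them with ice, cool them in darkness from 0 to −18 °C at 1.5 °C per hour, hold for four hours, and rewarm at that rate to 2 °C. After 30 minutes in the dark at room temperature, record the OJIP transient. Correlate accession means for TRo/CS, ETo/CS, RC/CSo and RC/CSm with known survival, separately for each date.

If one date separates good and poor survivors well enough, screen the other 60 at that time of winter. Otherwise, pick your ten parents by freezing whole plants and scoring regrowth.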